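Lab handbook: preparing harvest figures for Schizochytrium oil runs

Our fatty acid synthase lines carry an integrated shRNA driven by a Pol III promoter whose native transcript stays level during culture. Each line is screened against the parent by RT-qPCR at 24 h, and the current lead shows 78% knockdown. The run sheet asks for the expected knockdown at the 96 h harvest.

Copying 78% onto the sheet would probably overstate repression at harvest. Silencing in Schizochytrium fades even with a steady promoter, possibly because the host has no RNA-dependent RNA polymerase (RdRP) to amplify it.

1. Check the strain record for an introduced RdRP, because the discount applies only without one.
2. Subtract 20 points, or alternatively divide by 1.2. Enter "about 58–65%, estimated". Adding RdRP recovers roughly 20% at 96 h, and these calculations treat that gain as absolute or relative, respectively.
3. Test the run plan at 43–73%, a subjective loss of 5–35 points. The discount is indirect and rests on one host strain, so its size is uncertain.
4. If the plan changes across that range, sample three independent transformants at 24, 60 and 96 h. Calculate knockdown as 1 − (normalised target mRNA in the line ÷ that in the parent), matching ages because the target's own expression can shift.
5. If repression must last, compare the construct with and without added RdRP throughout a run, since RdRP can stabilise silencing.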